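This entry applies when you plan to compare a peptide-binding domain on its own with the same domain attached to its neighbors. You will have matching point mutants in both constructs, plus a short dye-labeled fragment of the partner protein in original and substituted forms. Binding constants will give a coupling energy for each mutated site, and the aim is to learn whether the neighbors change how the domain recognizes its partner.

1. Run identical cycles in both constructs with the short peptide and a natively extended one. Isolated and multidomain PSD-95 PDZ3 give largely opposite couplings with short dansylated CRIPT, but weaker, more similar maps after extension, so check other domains too.
2. Subtract isolated from multidomain couplings at each length, propagating errors, because small gaps may be noise.
3. Leave any length effect's cause open, since extension both adds residues and moves the dye.
4. Credit the neighbors with differences that persist, for the ligands tested. Do not generalize the rest.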